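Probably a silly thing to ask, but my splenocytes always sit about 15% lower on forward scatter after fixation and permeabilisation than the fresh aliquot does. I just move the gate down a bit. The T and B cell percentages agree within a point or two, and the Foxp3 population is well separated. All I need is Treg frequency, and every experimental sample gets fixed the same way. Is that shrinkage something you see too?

That shrinkage is normal. Fixation and permeabilisation change cell size and refractive index, so a 15% drop in forward scatter is unremarkable, and moving the gate is the right response.

Your matching T and B cell percentages argue against selective loss, and with clear Foxp3 separation and identical processing, your Treg frequencies should compare well. Set the scatter gate on a fixed sample, keep the forward scatter threshold below the smallest lymphocytes, and carry on as you are.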